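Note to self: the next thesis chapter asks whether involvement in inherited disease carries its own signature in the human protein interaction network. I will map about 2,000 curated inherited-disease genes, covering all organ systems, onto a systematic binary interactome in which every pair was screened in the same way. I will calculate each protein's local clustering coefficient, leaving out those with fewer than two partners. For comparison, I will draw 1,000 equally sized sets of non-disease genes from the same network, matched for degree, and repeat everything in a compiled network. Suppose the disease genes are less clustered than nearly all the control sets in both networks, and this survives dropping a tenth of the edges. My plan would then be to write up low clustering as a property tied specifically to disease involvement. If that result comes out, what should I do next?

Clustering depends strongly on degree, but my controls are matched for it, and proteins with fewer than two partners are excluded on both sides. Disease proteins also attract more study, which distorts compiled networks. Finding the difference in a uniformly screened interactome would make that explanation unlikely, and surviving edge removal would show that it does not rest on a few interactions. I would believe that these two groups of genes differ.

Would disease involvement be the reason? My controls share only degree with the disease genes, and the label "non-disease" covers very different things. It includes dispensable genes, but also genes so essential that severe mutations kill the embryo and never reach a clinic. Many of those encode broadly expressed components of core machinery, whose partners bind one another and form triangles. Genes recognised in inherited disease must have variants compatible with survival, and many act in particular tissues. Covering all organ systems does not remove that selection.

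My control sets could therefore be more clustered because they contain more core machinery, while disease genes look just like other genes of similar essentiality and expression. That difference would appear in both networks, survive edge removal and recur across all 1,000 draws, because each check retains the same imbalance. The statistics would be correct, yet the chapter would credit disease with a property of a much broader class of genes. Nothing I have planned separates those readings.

Core machinery is only one instance of a wider imbalance, though. Proteins in complexes, metabolic pathways and signalling cascades have different neighbourhoods because of their roles, whether or not they are essential. Are disease genes less clustered than other genes in the same processes? Matching essentiality and expression would leave that unanswered, and uniform screening cannot remove a real biological difference.

I will hold the claim and construct function-matched controls first. Using several dozen broad Gene Ontology processes, without annotations inferred electronically or from physical interactions, I will count the disease genes under each term. Genes belong to several processes at once, so filling separate quotas would overshoot. I will instead refine each of 1,000 random non-disease sets by repeated swaps within degree bins, keeping those that improve the overall match until it levels off. I will verify the fit and look for any remaining imbalance in essentiality or expression before comparing clustering.

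The gap could shrink, persist or reverse, and I will report it beside the original result. Unless it persists, the word "specifically" comes out of the chapter.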